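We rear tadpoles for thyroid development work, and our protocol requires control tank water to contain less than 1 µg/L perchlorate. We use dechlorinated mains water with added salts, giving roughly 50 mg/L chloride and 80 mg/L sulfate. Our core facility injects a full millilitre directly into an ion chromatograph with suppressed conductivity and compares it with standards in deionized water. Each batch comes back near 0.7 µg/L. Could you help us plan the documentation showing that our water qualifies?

First, have the facility measure recovery at 1 µg/L in your kind of water. Make up perchlorate-free water with the same major anions, spike it to that level and inject one millilitre. Divide the peak area by that of an equally concentrated deionized-water standard. Findings elsewhere are mixed, so only this will show how their instrument behaves.

Your salts produce a huge early peak whose tail deforms the perchlorate signal. At this level, results may fall short by a third to a half while agreeing beautifully between batches. Larger injections and lower concentrations both increase the error.

Next, divide your readings by the recovery. If it is below 70%, your 0.7 µg/L probably represents water that fails the protocol.

Then repeat the test with smaller injections, adding a 5 µg/L spike, and look for 85–115% recovery with a measurable low peak. Barium/silver/hydrogen cartridges can remove the interfering anions, but you would need treated blanks and spikes to validate a limit this low. Qualify borderline batches by mass spectrometry or matrix-matched calibration.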